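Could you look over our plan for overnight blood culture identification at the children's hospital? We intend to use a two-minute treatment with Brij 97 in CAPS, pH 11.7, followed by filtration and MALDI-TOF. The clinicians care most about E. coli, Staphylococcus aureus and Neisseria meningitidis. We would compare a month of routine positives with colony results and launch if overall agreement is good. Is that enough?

Make acceptance depend on each species separately. A month may contain no meningococci, and this preparation may miss them about half the time or more. The buffer reportedly lyses them, so they are lost on filtering. Even thick-walled Cutibacterium acnes can fail, so Gram reaction cannot predict tolerance. The evidence is limited and varies by laboratory, which makes your own check essential.

1. Confirm that colonies of each target identify.
2. Test each in seeded bottles containing blood, with E. coli as the positive control. Meningococcal work needs trained, vaccinated staff and a biosafety cabinet, so involve your reference laboratory if necessary.
3. For repeated failures, filter equal blood-free portions treated with buffer or saline and compare spectra. Count retained cells microscopically, as viability is irrelevant to identification, and divide the buffer count by the saline count.
4. If only buffer treatment fails, validate a different preparation. Longer lysis or stronger extraction will not bring the cells back.

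Always subculture, and telephone Gram-negative diplococci to the clinicians immediately, whatever the direct result.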